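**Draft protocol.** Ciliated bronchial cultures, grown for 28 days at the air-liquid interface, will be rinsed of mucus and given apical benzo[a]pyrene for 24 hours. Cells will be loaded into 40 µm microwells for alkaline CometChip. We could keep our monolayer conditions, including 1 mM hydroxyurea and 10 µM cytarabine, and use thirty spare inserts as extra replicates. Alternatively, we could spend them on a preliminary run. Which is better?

**Comments.** Every result will be read against a control that is itself heavily treated. If that treatment moves the readout the same way as the test agent, it consumes range that replication cannot restore. Antiviral coatings can look useless beside bare steel for this reason: during long wet contact, the steel alone can remove most of the recoverable virus.

Your counterpart to the steel is the vehicle insert with repair inhibitors. Its strand breaks would narrow the gap to exposed tissue, and you could report damaging doses as inactive.

Take the preliminary run. Although monolayers tolerate your concentrations, differentiated cultures show increased control damage, a difference that remains unexplained. Some trapping is still needed to expose the adducts, so use the spare inserts as follows.

1. Prepare basal media with 1, 0.5, 0.25, 0.125 and 0 mM hydroxyurea, keeping a 100:1 molar ratio to cytarabine.
2. At each level, give three inserts vehicle and three 0.57 µg/cm² benzo[a]pyrene for 24 hours.
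3. Reject levels that are cytotoxic or push controls beyond 20–30% tail DNA.
4. Adopt a remaining level that clearly reveals benzo[a]pyrene, most likely 0.25 mM hydroxyurea with 2.5 µM cytarabine.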